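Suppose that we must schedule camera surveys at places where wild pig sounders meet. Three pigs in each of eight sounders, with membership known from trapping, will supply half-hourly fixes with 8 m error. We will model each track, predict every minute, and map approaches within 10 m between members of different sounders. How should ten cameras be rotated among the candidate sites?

Paths are being fitted singly and then tested for closeness at about the scale of their error. Such fitting can erase recorded contacts, probably by shifting companions independently, so rates among sounder-mates may well fall here.

To mislead us, those reduced rates would have to enter the decision. They never do, because the map excludes pairs from the same sounder, and membership comes from trapping. We need only candidate places for occasional meetings, which is what interpolation is useful for finding.

We therefore proceed with the predicted tracks. Merge consecutive close minutes into encounters, group the encounters by location, and rotate the cameras through the sites ten at a time, beginning where predicted meetings recur.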